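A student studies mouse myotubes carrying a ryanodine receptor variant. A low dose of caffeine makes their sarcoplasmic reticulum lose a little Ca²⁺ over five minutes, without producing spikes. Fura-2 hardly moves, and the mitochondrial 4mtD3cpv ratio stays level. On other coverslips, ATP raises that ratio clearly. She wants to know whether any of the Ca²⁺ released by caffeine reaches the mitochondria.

**1. Does the level ratio rule out uptake, given that ATP worked?**

No. ATP delivers a burst, whereas a trickle is largely recaptured by SERCA. Matrix Ca²⁺ may creep just above 0.1 µM, where 4mtD3cpv, with a Kd around 0.6 µM, changes too little to see.

**2. What should she record instead?**

She should express mito-R-GECO1 (reported Kd about 0.14 µM), giving up the ratio to gain sensitivity. In Ca²⁺-free buffer with 1 mM EGTA, she should image every 5 seconds through baseline, caffeine and finally 1 µM ionomycin. She then compares background-subtracted (F − F₀)/F₀, where F₀ is baseline fluorescence, with time-matched vehicle. Caffeine must go in during imaging, because a prolonged leak can leave matrix Ca²⁺ lower and hide an early rise.

**3. What would make a rise convincing?**

It should shrink when ryanodine receptors are blocked, and a parallel matrix pH recording should exclude alkalinization, which brightens R-GECO1. The probe's advantage may vary between cell types, so she should run both sensors in her own myotubes.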